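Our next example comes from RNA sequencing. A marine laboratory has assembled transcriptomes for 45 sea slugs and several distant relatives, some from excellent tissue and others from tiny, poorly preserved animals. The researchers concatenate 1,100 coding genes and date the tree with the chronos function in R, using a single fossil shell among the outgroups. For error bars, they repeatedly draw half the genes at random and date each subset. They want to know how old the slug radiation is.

Drawing different genes feels like a demanding test, but ask what never changes between draws. Every gene went through the same assembler and aligner, and every animal passed the same filter. Any distortion those steps share appears in every subset.

That matters because chronos, like treePL, converts branch lengths into time. Divide the radiation's depth by the calibrated node's depth, multiply by the calibration age, and you have approximately its answer. Aligners disagree most about distant relatives, and filters remove the most fragmentary transcriptomes, so the two depths need not move together. You can recover the same relationships and a very different age.

Here is what I would have the laboratory do. First, produce two or more reasonable alignments of the same data, with one respecting codons, and recreate the earlier pipeline if there is a published age. Second, apply three completeness cutoffs to each, perhaps 15%, 50% and 80% of genes per animal, without losing the species that define the crown or the calibration. Third, and above all, date every version afresh against the same shell, with new branch lengths, newly cross-validated smoothing and its own bootstrap replicates. Fourth, analyze mitochondrial genes on their own, taking care if recovery is patchy.

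Fifth, investigate intervals that do not overlap. Compare their depth ratios, read the outgroup alignments, look for overlong tips and switch one processing choice at a time. Rerun with only the shared animals to separate out the effect of sampling. Sixth, try alternative calibration ages and clock models on the favored version and both extremes. Seventh, show every estimate and interval, justify the favorite by data quality, and put the sensitivity range in the abstract without attaching a confidence level.

We have little evidence on how large this effect usually is, and close calibrations on both sides should reduce it. With one remote shell, these researchers have to measure it.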